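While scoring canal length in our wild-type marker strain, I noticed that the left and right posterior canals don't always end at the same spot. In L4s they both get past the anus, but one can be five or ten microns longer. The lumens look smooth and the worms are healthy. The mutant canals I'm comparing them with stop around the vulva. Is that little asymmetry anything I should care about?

No, that sounds like normal variation. The two posterior arms grow out separately along either side of the body, so they needn't stop at exactly the same point. Five or ten microns is only about 1 to 2% of an L4's length, whereas your mutants are missing roughly half of each posterior canal. With smooth lumens and both arms getting past the anus, I'd score these animals as wild type.

The only thing to settle is how you handle the two sides:

1. Use one value per worm, since its two arms belong to the same cell and aren't independent samples. I'd average them, and decide in advance what to do when only one is clearly visible.
2. Measure from the cell body to the canal tip, and divide by the distance from the cell body to the tail tip, so that differences in body size don't mislead you. For a phenotype this strong, scoring against landmarks such as the vulva and anus also works well.
3. Compare L4s with the same marker and imaging settings, and focus through each tip, because the arm farther from the objective can look dimmer and therefore shorter.

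Around 20 to 30 worms per genotype should be plenty, and there's no need to redo the ones you've already scored.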